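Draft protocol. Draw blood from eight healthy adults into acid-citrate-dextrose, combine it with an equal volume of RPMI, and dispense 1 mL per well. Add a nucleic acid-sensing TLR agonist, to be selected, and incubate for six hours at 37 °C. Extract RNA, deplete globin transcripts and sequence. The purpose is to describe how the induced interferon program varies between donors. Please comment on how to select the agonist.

Comments. Globin reads swamping the libraries would be the customary concern, but the depletion step covers that. The open choice is riskier, because it invites picking a reagent from a pathway diagram. Such diagrams omit the ligand's chemistry and the medium it must act in, either of which can shift the response.

The diagram, backed by work on isolated mononuclear cells (PBMCs), would recommend CpG-C. In your wells that could overpromise interferon, and you would pay to sequence variation in a different program.

Specifically, six hours in this blood preparation can yield mainly IL-1/NF-κB genes, with no evident interferon signature, from both CpG-C and ORN-8L. Both are oligonucleotides, and interference by plasma has been proposed but not demonstrated. The small molecules R837 and R848 do yield interferon signatures. Since outcomes vary from one laboratory to another, confirm the choice before sequencing.

1. Make R837 or R848 the default, expecting inflammation as well from R848.
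2. Run a qPCR pilot with unstimulated wells, R848 to test interferon production, and recombinant IFN-α to test responsiveness.
3. If an oligonucleotide is still wanted, titrate an endotoxin-free stock in blood and PBMCs from the same donors.
4. Calculate the percentage of genes induced at least twofold, separately for IFIT1, ISG15, MX1 and RSAD2 and for IL1B, IL6, TNF and NFKBIA.
5. Adopt only an agonist that induces the interferon set in whole blood.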